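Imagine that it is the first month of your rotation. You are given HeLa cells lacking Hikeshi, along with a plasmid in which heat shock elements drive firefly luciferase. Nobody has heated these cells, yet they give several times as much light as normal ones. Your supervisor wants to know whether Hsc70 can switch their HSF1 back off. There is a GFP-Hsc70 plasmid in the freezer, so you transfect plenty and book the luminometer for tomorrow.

What should you expect? More light. Think about where everything is. HSF1 sits mainly in the nucleus, and you have removed the carrier that takes Hsc70 there. Your extra chaperone piles up outside, next to luciferase, a fragile protein that it helps to fold. Brightness is roughly production rate times working lifetime, and you may have lengthened the lifetime while leaving production alone.

So give the chaperone another way in. Attach a classical nuclear localization signal, and importin-α/β will carry it. Run a dose series beside untargeted and export-tagged versions, check each under the microscope, and put Hikeshi back in separate wells. Divide each reading by that of the same luciferase expressed constitutively at the same chaperone dose. Then measure HSPA1A and HSPH1 transcripts. You may say “repression” when light and transcripts both drop.

Be aware that the rise is known from just one cell type, and the lifetime explanation is a hypothesis. You can test it by asking whether extra Hsc70 preserves constitutive luciferase activity through two hours of 25 μg/ml cycloheximide.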